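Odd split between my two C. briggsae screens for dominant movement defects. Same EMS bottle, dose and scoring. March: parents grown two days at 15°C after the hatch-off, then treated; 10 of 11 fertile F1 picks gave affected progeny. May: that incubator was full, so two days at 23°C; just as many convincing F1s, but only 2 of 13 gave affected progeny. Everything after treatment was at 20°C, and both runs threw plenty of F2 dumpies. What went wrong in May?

Your May parents were probably too old at treatment, giving mosaic F1s. Two days at 15°C leaves young larvae, whose dividing germ cells fix mutations before making gametes. At 23°C they would be around adulthood. Lesions in sperm and oocytes can then become fixed after fertilisation, so an F1 can have mutant neurons or muscle but a normal germline. The F2 dumpies only show that the EMS worked.

Next time, stage by microscope to match March. To confirm, grow a batch each way, inspect the vulva and gonad, then treat both and compare transmission.

If you still have the May plates, search whole broods for rare affected animals. Also keep parents in separate pools, since early treatment can yield siblings with the same mutation, as some March lines may be.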